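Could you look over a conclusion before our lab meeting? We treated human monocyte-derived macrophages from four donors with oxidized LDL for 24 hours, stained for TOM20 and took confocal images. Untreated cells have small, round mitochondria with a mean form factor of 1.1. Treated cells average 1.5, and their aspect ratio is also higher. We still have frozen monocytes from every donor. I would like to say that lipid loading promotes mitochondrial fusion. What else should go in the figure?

The figure needs an independent measurement of mitochondrial size, because your result could also mean fragmentation. Form factor is perimeter²/(4π × area), and your controls sit near its minimum of 1. Almost any deformation raises it from there. A circle touching a bud one quarter its diameter scores about 1.5, as does a rod three times longer than it is wide. Both raise aspect ratio too.

1. Repeat the treatment with all four donors and fix cells for transmission electron microscopy at 24 hours.
2. Measure the maximum Feret diameter, the greatest edge-to-edge distance, of about 100–150 mitochondrial profiles per condition.
3. Compare full distributions as well as donor means, since sections cut mitochondria at arbitrary angles.
4. Examine your high-scoring confocal objects for buds, dumbbells, clusters or smooth tubules.

If treated profiles are smaller, write "consistent with fragmentation." Longer profiles with continuous tubules would support elongation. Direct evidence for budding as the cause of such increases is thin, and any claim about fission or fusion rates needs live imaging. For the meeting, say that the mitochondria became less circular.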